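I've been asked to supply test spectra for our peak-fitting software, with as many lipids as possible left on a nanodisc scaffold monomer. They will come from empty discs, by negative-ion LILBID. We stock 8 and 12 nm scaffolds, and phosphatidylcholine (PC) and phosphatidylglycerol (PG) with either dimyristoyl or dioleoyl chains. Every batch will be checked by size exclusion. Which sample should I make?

Aggregates could masquerade as heavy lipid loading, but the size exclusion step should catch them.

What needs thought is that I'm choosing something for stickiness, and my instinct is to pick whatever can form the strongest bonds once dry. That probably works only when the bonding group lies where the two partners meet. Otherwise I'd be optimising a part that is hardly held.

My instinct says PG, for its charge and hydroxyls. But the scaffold mostly contacts tails, which may be why those features don't help. If I took any PG as good enough and used the dimyristoyl bottle, I'd get the sparsest ladder available at that disc size, and give the software an easy test.

So the headgroup buys me no extra lipids. With dioleoyl chains, PC, PG and even phosphatidylserine all leave roughly twenty per monomer. Short saturated PG leaves about half that, PC stays high with either chain, and smaller scaffolds keep fewer. I'll make 12 nm dioleoyl PC discs in 50 mM ammonium acetate near pH 7, raise the laser energy just until monomers with resolved adducts appear, and keep it fixed for the whole test set.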